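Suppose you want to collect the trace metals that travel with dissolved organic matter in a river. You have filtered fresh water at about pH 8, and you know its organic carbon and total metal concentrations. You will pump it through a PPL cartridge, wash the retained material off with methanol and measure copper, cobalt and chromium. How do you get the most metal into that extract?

You take the water to pH 2 with clean hydrochloric acid before loading. Leaving it untouched sounds gentler, but charged ligands slip through, metals and all. Protonate them and you keep about four times the carbon. Now multiply that by the change in metal per carbon. Dissociation halves it for copper, so you still collect double. Cobalt rises about fourfold, and chromium by tens of times. Remember that greater yield does not prove the complexes are intact, and that for copper and nickel the benefit is gone by mid-estuary.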